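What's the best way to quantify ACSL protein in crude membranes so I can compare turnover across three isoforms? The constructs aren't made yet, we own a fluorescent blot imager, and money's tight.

Put the same N-terminal tag on all three and use quantitative fluorescent westerns, since isoform-specific antibodies give signals you can't compare. Keep the C-terminus native, because a tag there can lower ACSL turnover severalfold, probably by hindering active-site closure.

1. Add FLAG with identical linkers and native stop codons. Tag effects vary and neither end is guaranteed safe, so check activity against untagged versions, normalizing each pair with its isoform's antibody.
2. Run three dilutions of each membrane preparation beside a purified FLAG-tagged standard, roughly 0.05 to 1 pmol, spiked into empty-vector membranes.
3. Quantify full-length bands, including dimers, within the linear range.
4. Divide vector-subtracted Vmax by moles of enzyme. This is apparent turnover, since some protein may be inactive.

For relative turnover alone, skip buying the standard and use one preparation as a shared reference. If your imager has a blue channel, N-terminal GFP fusions read directly in the gel avoid tag antibodies and transfer bias, but check their activity too and leave those samples unboiled.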